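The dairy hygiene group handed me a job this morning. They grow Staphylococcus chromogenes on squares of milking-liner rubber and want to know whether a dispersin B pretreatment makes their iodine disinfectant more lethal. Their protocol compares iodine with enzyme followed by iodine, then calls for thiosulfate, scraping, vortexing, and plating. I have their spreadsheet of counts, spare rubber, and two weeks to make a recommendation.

What does a colony represent in each column? Dispersin B cuts a polysaccharide that many staphylococci use to stick together. If this isolate depends on it, I could be plating clumps from one treatment and mostly single cells from the other. CFU is living cells divided by living cells per particle, so making the particles four times smaller would erase an extra 75% kill. Vortexing both for the same time does not make them comparable.

I will start by expanding the design to buffer (V), enzyme (E), iodine (A), and both (C), keeping all neutralized liquids and rinses for counting.

Next I will take mean log10 counts and look at E − V. If it is positive, I will suspect dispersal. If it is zero, I cannot relax, because released cells may have left in the rinse. Then I will put a confidence interval on (C − A) − (E − V). A negative value argues for extra killing, but only if the inflation is similar after iodine.

On spare squares, I will image upper, middle, and lower layers, scoring cluster area and lone cells. A stain for the polysaccharide should tell me whether the enzyme reached its target.

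Most of my effort belongs with the tubes I actually plate. If wet mounts show unequal clumping, I will wash every sample, divide it, and give one portion a short dispersin B digestion. I have no validation for that on this isolate, so I need a time course showing a plateau, an unharmed dispersed control culture, and matching particle sizes afterward.

If the digested portions give equal counts, I will tell the group that I detected no added kill. If totals drop even with unequal dispersal, the benefit is probably understated. If I run out of time, level counts will be reported as level recoverable CFU, with masking possible but unproven.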